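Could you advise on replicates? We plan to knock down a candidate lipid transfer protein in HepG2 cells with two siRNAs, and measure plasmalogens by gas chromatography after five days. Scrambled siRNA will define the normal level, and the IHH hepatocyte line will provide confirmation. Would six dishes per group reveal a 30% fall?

That depends on a baseline you have called normal without measuring it. When control cells already make little of a product, there is little left to lose, and replication cannot restore the missing range.

HepG2 plasmalogens differ between labs and can be very low. IHH cells are markedly deficient, despite normal catalase import and β-oxidation, because they lack PEX7 and cannot import PTS2-targeted proteins such as alkyl-DHAP synthase. Both lines could show no change, persuading you to discard a real regulator.

Drop IHH, and assay your untreated HepG2 stock in the same run as control skin fibroblasts. Express plasmalogens as the ratio of C16:0 or C18:0 dimethylacetal to the corresponding fatty acid methyl ester. Keep HepG2 only if its level is comparable, and otherwise do the knockdown in the fibroblasts. Then calculate the replicate number from the variation among independent cultures of the cells you choose.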